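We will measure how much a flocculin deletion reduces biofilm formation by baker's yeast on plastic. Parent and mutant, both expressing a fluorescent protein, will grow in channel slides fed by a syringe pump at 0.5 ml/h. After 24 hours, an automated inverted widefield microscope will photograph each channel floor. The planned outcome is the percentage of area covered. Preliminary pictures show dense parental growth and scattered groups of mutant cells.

The objective faces the floor, exactly where yeast settle under such a slow feed. Coverage will include unattached cells and could make a severe defect look mild. We will therefore calibrate a flush on spare parental channels, increasing flow until drifting stops and coverage plateaus without tearing. Every channel will receive that rate and duration in warm medium, with matched fields photographed before and after. Propidium iodide will then identify damaged cells. Only retained cells with intact membranes will count as biofilm, and those removed will be reported as loosely associated.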